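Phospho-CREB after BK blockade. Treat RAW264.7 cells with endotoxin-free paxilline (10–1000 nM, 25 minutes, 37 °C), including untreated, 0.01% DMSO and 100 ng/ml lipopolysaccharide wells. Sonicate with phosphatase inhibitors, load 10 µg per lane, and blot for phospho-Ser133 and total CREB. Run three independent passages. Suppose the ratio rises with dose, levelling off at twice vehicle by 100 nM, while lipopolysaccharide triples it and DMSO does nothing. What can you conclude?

The informative detail is the plateau at 100 nM. Paxilline blocks BK channels at nanomolar to tens of nanomolar concentrations when they are mostly closed, as in resting cells, whereas its best-known other action, inhibition of the SERCA calcium pump, needs micromolar levels. The response thus saturates about where channel block should. The plateau is also not a ceiling of the blot or the CREB pool, because lipopolysaccharide drives the ratio higher.

Could paxilline simply be activating the macrophages, as lipopolysaccharide does? That would require a contaminant or a second target. The preparation is endotoxin-free, the solvent does nothing, and 25 minutes leaves little time for newly made cytokines to act back on the cells. Nonspecific stress should also keep increasing between 100 and 1000 nM, where this response is flat. General activation is therefore an unlikely explanation, and lipopolysaccharide simply serves as the positive control.

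Conclude that paxilline increases CREB Ser133 phosphorylation in a dose-dependent manner, reaching about twofold by 100 nM, or roughly half the increase produced by lipopolysaccharide. Normalizing to total CREB shows that this reflects greater phosphorylation of the available protein. Report each passage relative to its own vehicle, with the mean and spread across the three. The result supports the interpretation that BK activity restrains CREB phosphorylation in resting RAW264.7 cells.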